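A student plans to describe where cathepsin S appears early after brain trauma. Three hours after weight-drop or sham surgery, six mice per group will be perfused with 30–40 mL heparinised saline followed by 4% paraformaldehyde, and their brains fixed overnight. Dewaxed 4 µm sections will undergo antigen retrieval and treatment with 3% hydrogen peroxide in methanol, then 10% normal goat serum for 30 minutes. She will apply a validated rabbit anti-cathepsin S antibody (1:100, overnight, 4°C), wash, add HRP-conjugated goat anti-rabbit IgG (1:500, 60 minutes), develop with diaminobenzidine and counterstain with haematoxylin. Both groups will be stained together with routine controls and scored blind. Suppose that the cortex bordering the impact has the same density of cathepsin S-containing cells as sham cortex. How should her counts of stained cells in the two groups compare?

The obvious expectation is that her counts will be about the same in the two groups. A validated antibody marks cells that contain cathepsin S, and if those cells are equally dense in injured and sham cortex, equal areas should contain similar numbers of brown cells.

That could be undone if something other than cathepsin S produced brown cells, particularly in the injured tissue. Trauma causes small haemorrhages and begins to recruit neutrophils, and both haemoglobin and myeloperoxidase can oxidise diaminobenzidine. It also lets plasma proteins, including the mouse's own IgG, leak into the cortex and enter damaged cells, where a secondary antibody might bind them. Either effect would push the injured count upwards.

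For this to matter, however, enough unwanted signal would have to survive her protocol to be scored as stained cells. Perfusion clears most of the blood from the vessels. It cannot remove blood that has already escaped, but 3% hydrogen peroxide in methanol quenches the peroxidase activity left after fixation and paraffin processing, and red cells are easily recognised on counterstained sections because they lack nuclei. Her secondary antibody is directed against rabbit IgG, so it should bind mouse IgG only weakly, especially at 1:500, and normal goat serum blocks general sticking. Any appreciable background from either source would also appear in a routine control lacking the primary antibody. Staining the groups together and scoring them blind keeps the threshold for a positive cell the same for both.

False staining is therefore unlikely to create a difference, and the first expectation holds. She should find similar numbers of cathepsin S-positive cells per unit area in the cortex bordering the impact and in sham cortex, differing only by ordinary variation among the six mice in each group.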